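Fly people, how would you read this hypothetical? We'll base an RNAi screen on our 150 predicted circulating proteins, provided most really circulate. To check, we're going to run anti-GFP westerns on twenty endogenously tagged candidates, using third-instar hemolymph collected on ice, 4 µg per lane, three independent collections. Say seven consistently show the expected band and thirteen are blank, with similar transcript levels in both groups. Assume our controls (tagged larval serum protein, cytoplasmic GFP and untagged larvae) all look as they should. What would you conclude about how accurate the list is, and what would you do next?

A band shows that enough GFP-bearing protein was present in 4 µg of hemolymph to exceed the blot's detection limit. You want band or blank to mean circulating or not circulating, and those two inferences are not equally secure.

The seven positives are persuasive. The untagged larvae exclude antibody cross-reaction, the cytoplasmic GFP control argues against leakage from damaged cells, and three collections make an accident unlikely.

But would every circulating protein have given a band? Third-instar hemolymph is dominated by larval serum proteins and is so concentrated that 4 µg represents only a fraction of a microliter. A signaling protein could function at a concentration that puts a picogram or less in that lane, below the reach of a routine western. Your positive control is among the most abundant proteins in the sample, so it shows that the method works without showing that it is sensitive enough.

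Do similar transcript levels close that gap? They make poor transcription a weaker explanation, but circulating concentration also depends on translation, secretion, tissue capture and clearance. Equally transcribed proteins can differ by orders of magnitude in hemolymph. Replication does not help either, since a protein below the limit will be blank all three times.

So seven of twenty, or 35%, is a minimum for the tested set, with considerable sampling uncertainty when extended to all 150. The other thirteen are unresolved, and the result is compatible with either a mostly correct list or a mostly wrong one.

I would keep the list and retest those thirteen by GFP immunoprecipitation from a much larger hemolymph pool, carrying the same negative controls through. Include a dilution series of purified GFP spiked into untagged hemolymph, so that a blank corresponds to a known concentration limit. If four or more appear, a majority of your sample circulates, and I would proceed with the screen. If nearly all stay blank despite recovery of the spike at hormone-like concentrations, I would revise the predictions before building a screen on them.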